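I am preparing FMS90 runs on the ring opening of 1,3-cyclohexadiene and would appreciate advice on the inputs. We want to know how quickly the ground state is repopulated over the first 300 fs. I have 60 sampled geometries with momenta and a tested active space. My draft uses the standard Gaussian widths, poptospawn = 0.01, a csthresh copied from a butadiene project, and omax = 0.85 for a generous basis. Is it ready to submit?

Lower omax to 0.5 before submitting. Besides capping a back-propagated child's overlap with the current basis, it is the minimum overlap that child must have with its parent at the spawning point. Your 0.85 may therefore shrink the basis and postpone ground-state recovery. Something like 0.1 can do so too, by making the cap too tight. Neither failure shows up in norm or energy conservation.

Next, choose csthresh for this molecule, because it can affect populations even more than omax does. Run a few pilots with a low threshold, plot the nonadiabatic coupling magnitude against time, and pick a value that catches the onset of every peak. This parameter does converge as you reduce it. Leave your widths and poptospawn alone.

Finally, repeat some of the same geometries and momenta at omax = 0.4 and 0.6. If the curves separate, count the accepted spawns and find which overlap test refused the rest. The suggested range rests on limited evidence, and agreement within it demonstrates stability without proving accuracy.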